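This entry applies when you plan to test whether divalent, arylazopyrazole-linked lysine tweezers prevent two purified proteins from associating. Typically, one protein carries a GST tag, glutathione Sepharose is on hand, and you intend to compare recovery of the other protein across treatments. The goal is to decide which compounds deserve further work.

1. Never reject a tweezer on an unchecked pull-down. Most stick to glutathione Sepharose, making the result uninterpretable. This is established with Importin α and Taspase 1, so check other systems.
2. Before trusting beads, incubate them without bait, with prey and either solvent or compound at assay concentration. Wash them. Persistent yellow colour, compound-dependent prey retention or aggregation excludes the pull-down.
3. Screen by fluorescence anisotropy, which needs no resin. Preincubate 50 nM Cy5-labelled motif peptide with 20 µM compound in PBS at 25 °C, because bench experience is that tweezers cannot dislodge a tightly bound partner.
4. Titrate partner to saturation, keeping peptide and compound constant. Run solvent and free-dye controls and record intensity, because quenching alone does not prove competition.
5. Fit the quadratic binding equation and divide apparent KD by uninhibited KD. Check confidence intervals, since incomplete curves can fit well yet be imprecise, and leave unresolved compounds tied.
6. Advance the largest reproducible shift to a resin-free test on full-length protein, because a dilute peptide may be easier to block.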